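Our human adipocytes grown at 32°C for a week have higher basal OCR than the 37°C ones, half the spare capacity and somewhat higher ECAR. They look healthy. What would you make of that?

My best guess is that they've adapted to the cold by spending more energy at rest, but I wouldn't conclude that they've lost reserve yet. Spare capacity is just maximal minus basal OCR, so it can halve without anything being wrong with the mitochondria. With a maximum of 200, for example, raising basal from 100 to 150 does exactly that. Compare the absolute FCCP rates per cell first.

Check the assay temperature too. Running cool-adapted mouse adipocytes at 37°C can hide a higher maximum, apparently because warming pushes them near their ceiling while controls also speed up. Human cells may or may not do the same, so if you ran at 37°C, leave capacity and reserve open until you've measured both groups at 32°C.

Then look at the oligomycin response in the same traces. If the extra OCR is oligomycin-sensitive, the cells are using more ATP, plausibly for lipid synthesis and cycling between triglyceride and fatty acids. That would fit the higher ECAR too. If it persists, you have more proton leak, from either UCP1 or free fatty acids. I'd measure UCP1 and glycerol release before calling it browning, and see whether 1 to 2% fatty acid-free BSA removes the leak.

If the maximum really is lower, suspect the assay before mitochondrial damage. Titrate FCCP separately for each group, from about 0.5 to 4 µM and higher with BSA, supply glucose, glutamine and pyruvate, and include wells without oligomycin, which can suppress the peak. If it stays low, follow up with an OXPHOS blot and citrate synthase activity.

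I wouldn't read the ECAR as more glycolysis yet, because respiratory CO2 also acidifies the medium, and warming can itself raise both rates. Measuring lactate in the medium will settle that.

For the next experiment, I'd run both groups at both temperatures if your instrument allows, normalize to nuclei or DNA, and check that they're equally differentiated. If the higher basal rate holds at matched temperature in around three donors, you have good evidence of a real adaptation. If their maximum exceeds that of controls only at 32°C, the warmer assay was hiding added capacity.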